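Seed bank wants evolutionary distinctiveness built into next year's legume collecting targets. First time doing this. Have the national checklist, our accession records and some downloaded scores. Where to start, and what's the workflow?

Start by matching the names in all three files to one backbone, such as the World Checklist of Vascular Plants, because synonyms will otherwise create false collection gaps. Keep the original names, and restrict the list to natives.

Then check what the scores are. ED measures distinctiveness alone, whereas EDGE already includes extinction risk, so don't count threat twice. Use one source, ideally based on a global tree. Flag unscored species and any with scores imputed from relatives, and assess them separately rather than entering zero or a genus average. Imputed scores can run high or low depending on the method. That may not hold for legumes, so check any that could change your targets against a dated phylogeny, and mark the doubtful ones unresolved.

Next, summarise your holdings by wild populations, seed numbers and viability, treating tiny or failing accessions as gaps. Check what partner banks hold too.

For a first year, I'd use simple tiers. Put unbanked, threatened species in the top quarter for ED first, then other unbanked distinct or threatened species, then poorly represented ones. Favour endemics within tiers, and spread picks across genera, since close relatives share much of their history. If you have a tree and R skills, choosing species by the phylogenetic diversity they add does this more rigorously.

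Finally, check storage behaviour in the Seed Information Database, since some tropical legumes, such as Inga, won't survive drying. Use herbarium records for sites and fruiting dates, apply for permits early, and list about half again as many targets as you need. Aim for 50 plants per population, taking at most 20% of ripe seed, and open some pods first to check for bruchid damage.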